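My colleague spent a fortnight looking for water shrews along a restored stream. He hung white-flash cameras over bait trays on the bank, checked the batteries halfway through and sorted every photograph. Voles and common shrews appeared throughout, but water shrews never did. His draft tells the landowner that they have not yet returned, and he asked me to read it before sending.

"Not yet returned" could mislabel an occupied stream. Overhead baited flash cameras can photograph neighbouring species readily while missing residents. With Julia Creek dunnarts, they may manage only a tenth of the nightly detections that box traps do. Experience elsewhere is mixed, so he needs to check water shrews themselves.

He should run identical stations on occupied banks and divide independent water shrew visits by working camera-nights to get p. He should then report 1 − (1 − p)^n for his survey's n camera-nights. If that detection chance is low, the question remains open.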